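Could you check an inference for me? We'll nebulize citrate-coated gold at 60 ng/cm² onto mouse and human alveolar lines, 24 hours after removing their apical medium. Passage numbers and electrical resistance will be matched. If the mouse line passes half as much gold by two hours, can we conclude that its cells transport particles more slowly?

Not from that alone. You have standardized by area, leaving another dimension free, and whatever remains unequal can enter a score unnoticed. Dopamine transporter scans scaled to one template still read high in small heads, because the structure being sampled ends up oversized.

Your free dimension is height. After a day in air, lines can carry surface liquid differing severalfold in depth. If the mouse layer is deeper, its gold starts more dilute and farther away, which may imitate sluggish cells.

Before exposure, pipette the liquid from about ten spares per line: depth in µm is 10 × µL/cm². Afterwards, assay apical rinses, cells and basal medium separately at two and 24 hours. If gold lingers in the deeper layer and later catches up, equalize depths before blaming the cells.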